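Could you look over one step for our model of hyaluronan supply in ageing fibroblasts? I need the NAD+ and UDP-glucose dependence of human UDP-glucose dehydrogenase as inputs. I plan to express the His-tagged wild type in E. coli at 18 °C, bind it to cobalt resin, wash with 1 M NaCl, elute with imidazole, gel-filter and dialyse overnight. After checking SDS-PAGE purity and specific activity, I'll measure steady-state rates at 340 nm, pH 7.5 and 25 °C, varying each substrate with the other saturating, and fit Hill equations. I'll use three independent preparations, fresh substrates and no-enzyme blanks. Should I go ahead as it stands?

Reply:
Your assay conditions raise little concern. Two NADH are formed per UDP-glucose, which affects the turnover number but leaves the half-saturation values alone. Working at 25 °C limits how literally the constants transfer to fibroblasts, though that is an ordinary modelling approximation. The human enzyme can also show a lag as the hexamer changes state, but measuring the steady-state portion of each trace, as you intend, deals with that.

What deserves more thought is whether the purified protein will be empty. The human enzyme binds its feedback inhibitor, UDP-xylose, tightly and closes into an inactive conformation around it. Expression in E. coli seems to avoid this, because the host lacks the usual synthase. However, its ArnA enzyme converts UDP-glucuronate into UDP-4-keto-xylose, a close analogue, and your overexpressed dehydrogenase would be supplying ArnA with substrate throughout induction. The host could therefore load the protein with an inhibitor.

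High salt, gel filtration and dialysis would remove a loosely held nucleotide, but a buried one can survive all three, especially at high protein concentration, where rebinding is easy. SDS-PAGE would not reveal it, and specific activity at saturating UDP-glucose could look normal because substrate displaces it. Three preparations could agree simply by sharing the contaminant. Meanwhile, a mixture of occupied and free hexamers could shift the apparent affinities and mimic cooperativity, distorting exactly the curves your model needs. Dilution into the cuvette may release some inhibitor, so this is a credible risk of uncertain size.

I would go ahead with one added step. While the protein is on the cobalt resin, incubate and wash it with millimolar UDP-glucose to compete off bound nucleotide, then rinse and continue as planned. For the first preparation, keep half untreated and compare the two by LC-MS of a heat-denatured extract, looking for the keto sugar nucleotide and its hydrate. Once the washed enzyme proves clear, use that procedure for all three preparations, and I would be fairly confident in the fitted parameters.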